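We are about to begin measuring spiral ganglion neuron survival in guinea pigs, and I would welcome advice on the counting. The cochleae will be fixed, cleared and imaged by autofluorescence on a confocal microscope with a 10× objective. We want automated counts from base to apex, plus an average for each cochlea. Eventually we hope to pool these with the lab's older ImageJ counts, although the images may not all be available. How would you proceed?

The choice that matters most is where you get your counter. ITCN suits this job, but the obvious download, from the ImageJ website, counts about 1.6 times as many neurons as a person on average in images like yours, and it runs high from base to apex. It shows no threshold setting. It probably runs at 0.0, though the versions may differ in other ways too.

First, obtain ITCN from the Center for Bio-Image Informatics at UC Santa Barbara. You will know it by its threshold field. Set that to 0.1, which brings the whole-cochlea average close to manual counting, even though individual regions can fall on either side.

Second, count cells larger than 17 µm in diameter and at least 8.5 pixels apart. These are workable values at 10×, with the pixel figure depending on your image scale. Save the version and threshold with every result, and publish both.

Third, trace how the older counts were made before pooling anything. A note saying "ITCN" is not enough, because a change of download can look like neuron loss or survival. Counts from the Santa Barbara version at 0.1 can stay as they are.

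Fourth, wherever the version without the setting was used and the images survive, count them again. Sticking with that version for consistency would not guarantee that its error cancels.

Fifth, if you need to salvage the remainder, compare old counts with blind manual counts of the same areas, using surviving images from a range of animals and turns. Automated counts consistently well above manual ones are inflated. In that case, the first thing to try is multiplying the whole-cochlea mean by about 0.63 to approximate the result at 0.1. Present it as a rough estimate, since its transfer between datasets isn't established.

For your base-to-apex comparisons, leave converted values out and use only counts actually made at 0.1.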